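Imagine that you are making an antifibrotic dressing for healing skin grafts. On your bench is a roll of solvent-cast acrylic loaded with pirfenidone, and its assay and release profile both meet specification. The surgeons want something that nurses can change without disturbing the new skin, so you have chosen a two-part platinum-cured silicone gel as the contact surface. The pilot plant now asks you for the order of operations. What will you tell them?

Put the silicone onto the thoroughly dried acrylic uncured, and let it crosslink there, starting with 10 minutes at 100 °C. Separate curing followed by lamination sounds safer for drug and catalyst, yet the nurse may lift the dressing and find the gel still on the graft. Your remaining risk is incomplete cure, so keep matrix solvent under 1% and lay down 15–20 mg/cm², regarding 10 as borderline. The case against lamination rests on limited, qualitative evidence, so peel your own samples and inspect for transfer before running the roll.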